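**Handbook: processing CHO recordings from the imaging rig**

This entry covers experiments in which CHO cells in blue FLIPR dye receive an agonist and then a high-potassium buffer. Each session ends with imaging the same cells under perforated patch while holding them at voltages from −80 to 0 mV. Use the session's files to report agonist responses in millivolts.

1. **Use the holding voltages for the standard curve.** Scale errors arise when potassium-step voltages are predicted from unsuitable borrowed permeabilities, or from Nernst when potassium doesn't dominate. Our amplifier sets the voltage, so neither concern applies.
2. **Fit ln(F/F0) against voltage, with F0 as baseline fluorescence.** Use background-subtracted plateaus, because background distorts ratios and the dye needs about 30 seconds to settle.
3. **Divide each agonist response's ln(F/F0) by that slope.** Report this millivolt change without correction, since sensitivity was measured directly in these cells.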